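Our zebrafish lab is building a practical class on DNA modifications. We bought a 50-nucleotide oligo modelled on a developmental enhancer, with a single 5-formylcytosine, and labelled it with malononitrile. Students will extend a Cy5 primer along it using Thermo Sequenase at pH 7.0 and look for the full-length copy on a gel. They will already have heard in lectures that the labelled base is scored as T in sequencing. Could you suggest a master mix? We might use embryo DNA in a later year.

Build the mix with four times as much dGTP as dATP. The final concentrations should be 150 µM dGTP, 37.5 µM dATP, 75 µM dCTP and 75 µM dTTP. Each student needs 10 µL containing 2 U polymerase, 3 pmol primer and 4 pmol oligo. Timetable two hours at 60 °C, as the labelled base is copied slowly.

Your lecture will lead students to expect that plenty of dATP helps. Under these conditions, though, A is only modestly preferred over G, and the polymerase tends to halt once it has added A. Favouring G roughly halves the share of strands receiving A compared with an equal mix, so more copies reach the end.

The recipe rests on only a few synthetic templates, so rehearse it beside an equal-dNTP tube and an unmodified oligo. Compare the short bands with the full-length band, and warn the class that some short product is normal.

Embryo DNA would need separate development, since this is unvalidated for genomic samples or PCR. Do not carry the mix into a C-to-T conversion assay, where A insertion provides the signal.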